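With the gain at zero, the speech software I've been reading about should erase the variation in the vowels a speaker hears herself produce. Yet about half can remain, probably from tracking and filtering errors, so her continued corrections falsely seem independent of hearing.

A plant receptor redesigned for a synthetic chemical also keeps some response to its old hormone, probably through leftover affinity. At high doses, two supposedly separate switches become linked. In both cases, I would have mistaken the designer's intention for the actual baseline.

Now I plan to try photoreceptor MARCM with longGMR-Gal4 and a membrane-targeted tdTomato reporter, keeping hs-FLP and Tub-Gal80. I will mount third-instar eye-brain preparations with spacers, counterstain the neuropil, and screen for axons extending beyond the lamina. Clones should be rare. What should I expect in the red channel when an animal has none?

Answering "nothing" would again be trusting a design, when disabled systems often retain some output. Gal80 is my zero setting, or my redesigned pocket, and any fiber labeled in spite of it could pass for an overshooting axon.

With ordinary GMR-Gal4 and UAS-mCD8-GFP, Bolwig's nerve is labeled despite Tub-Gal80, so clone-free preparations show one bundle through the optic stalk into the brain. The cause is unknown, so with my driver and reporter I can only suspect the same. I'll look for it in unshocked larvae of the full genotype, exclude it wherever it appears, and score only axons traceable to red cell bodies in the disc.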